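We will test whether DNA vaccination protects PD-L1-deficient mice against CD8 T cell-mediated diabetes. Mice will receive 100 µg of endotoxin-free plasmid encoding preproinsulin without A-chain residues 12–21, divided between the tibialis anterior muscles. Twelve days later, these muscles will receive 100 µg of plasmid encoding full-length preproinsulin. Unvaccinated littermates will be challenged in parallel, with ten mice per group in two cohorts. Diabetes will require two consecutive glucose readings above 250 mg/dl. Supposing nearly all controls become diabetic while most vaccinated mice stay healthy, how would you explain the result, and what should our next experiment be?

Let's list what differs between our groups. Vaccinated mice have seen the truncated antigen, but they have also had plasmid and a needle in the muscles we later challenge. Could that alone prevent priming? We would need local damage or immunity to cut antigen expression so severely that a challenge that makes nearly every control diabetic mostly fails. By twelve days, acute innate signalling has largely subsided, and regenerating muscle takes up plasmid well. Repeat DNA injections into the same muscle ordinarily boost responses, so this is an unlikely explanation.

We have also removed A12–21, the dominant diabetogenic CD8 epitope here, while keeping the rest of preproinsulin. That lets the immune system meet the antigen without priming those effectors, and makes direct deletion of them a poor explanation.

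Our likeliest reading is real, antigen-specific protection, probably through regulatory CD4 T cells that recognize the remaining sequence and restrain the A12–21 response without needing PD-L1. Next we should test that mechanism by depleting regulatory cells before challenge, and by transferring CD4 cells from vaccinated or empty-vector donors into naive PD-L1-deficient recipients before challenging them. We predict that depletion restores diabetes, while only vaccinated donors' cells reduce A12–21-specific CD8 responses, insulitis and disease.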